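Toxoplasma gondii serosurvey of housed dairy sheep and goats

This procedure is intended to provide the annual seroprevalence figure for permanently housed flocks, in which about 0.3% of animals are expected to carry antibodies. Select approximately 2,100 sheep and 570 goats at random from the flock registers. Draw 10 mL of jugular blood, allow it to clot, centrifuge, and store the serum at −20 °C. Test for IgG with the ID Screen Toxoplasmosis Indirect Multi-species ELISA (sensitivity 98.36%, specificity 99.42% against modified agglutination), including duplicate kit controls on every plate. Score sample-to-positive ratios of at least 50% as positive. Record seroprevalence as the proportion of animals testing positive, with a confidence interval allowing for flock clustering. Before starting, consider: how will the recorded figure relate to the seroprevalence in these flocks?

The recorded figure will be about 0.9%, roughly three times the expected seroprevalence. Among 2,670 animals, about eight will carry antibodies, and nearly all will be detected. However, a specificity of 99.42% means that about 15 of the remainder will also test positive, so roughly two thirds of positives will be false. Allowing for flock clustering widens the interval without removing this bias. Retest all positive sera by modified agglutination and report the confirmed proportion, labelling the ELISA figure as apparent seroprevalence. Mathematical correction alone is unreliable here, because an error of just 0.3 percentage points in specificity is as large as the prevalence being measured.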